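**Low signal from a selected culture**

To edit budding yeast, one selects for a CRISPR plasmid and picks colonies. If the plasmid contains two copies of the GAL1 promoter, big colonies are often failures. Recombination probably deletes editing machinery while preserving resistance, freeing those cells to grow fastest.

In mammalian cultures given an editor with polyethylenimine, the edited fraction can decline with passage, probably because the cells that received most reagent are poisoned and outpaced. Either way, growth favours whichever cells were spared the cost of the experiment.

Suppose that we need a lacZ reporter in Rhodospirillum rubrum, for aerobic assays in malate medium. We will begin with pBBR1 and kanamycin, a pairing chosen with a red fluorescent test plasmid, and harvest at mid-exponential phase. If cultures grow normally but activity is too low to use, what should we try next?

Reporter-bearing cells pay the cost here, and plasmid-free cells would be spared. Their spread would lower activity and prompt a needless promoter redesign. Picking small colonies or delivering DNA more gently would not prevent this, since new empty cells can arise at any division.

In Rhodopseudomonas palustris CGA009, gentamicin is the default. Kanamycin matches it for mRFP on pBBR1, but leaves under one plasmid per chromosome with lacZ cargo or an RSF1010 origin, probably because it kills weakly. R. rubrum needs its own test.

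1. Extract total DNA from the lacZ culture at mid-exponential phase. Divide marker copies by those of a single-copy chromosomal gene, using qPCR. Below one indicates poor maintenance.
2. Expose wild type to kanamycin and gentamicin separately, and time growth arrest. Plate without drug and allow ten days for survivors.
3. If maintenance is poor, switch to the faster, irreversible drug before raising any dose.
4. Remeasure the rebuilt lacZ construct. Copies and activity should both rise if selection was at fault.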